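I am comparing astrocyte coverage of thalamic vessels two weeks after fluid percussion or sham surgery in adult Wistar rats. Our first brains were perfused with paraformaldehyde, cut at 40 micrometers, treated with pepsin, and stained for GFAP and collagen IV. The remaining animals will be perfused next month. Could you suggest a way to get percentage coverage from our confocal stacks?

Add an independent vessel label before those perfusions. Collagen IV often fades where GFAP wrapping is heaviest, even in pepsin-treated shams, so its outline tends to understate coverage. This rests on sparse observations, so pilot both groups.

First, verify that your label traverses GFAP-dense stretches and that GFAP matches conventionally fixed tissue. In mice, tomato lectin can label incompletely and fluorescent gelatin can diminish GFAP staining. Next, calculate 100 × labeled surface within a fixed distance of GFAP / total labeled surface. Report your existing stacks as describing collagen-positive segments only.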